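When does a summary hide what it summarizes? A fungal pellet's shape score rewards being round and penalizes being ragged. Partly restored mutants become more of both, the raggedness probably coming from uneven regrowth, and their score stays where it was.

In mice choosing between two sides, attentive animals tend to change sides after an error, while inattentive ones stick with one. Analyzing all trials together can erase the switching or even reverse it. Each summary adds together tendencies that work against each other.

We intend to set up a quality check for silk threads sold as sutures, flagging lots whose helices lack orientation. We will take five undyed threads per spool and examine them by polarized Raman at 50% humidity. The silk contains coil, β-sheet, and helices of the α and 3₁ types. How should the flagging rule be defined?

A rule based on helical amide I (1658 cm⁻¹) would inherit that weakness. Aligned α-helices push its polarization positive and aligned 3₁-helices push it negative, so a sound lot could look random. This probably occurs in some silk, and needs testing in ours. Trials can be sorted, but these overlapping contributions cannot, so the rule needs other bands.

1. Fit both polarizations jointly across 1150–1750 cm⁻¹.
2. Compute (I∥ − I⊥)/(I∥ + I⊥) at 1658, 1266, 1241 and 1416 cm⁻¹, with uncertainties from replicates and about 15 perturbed refits.
3. Accept clear polarization at 1266 and 1416 as orientation when amide I is flat. Polarization at 1241 alone is inconclusive, since β-sheets contribute.
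4. Flag a lot as consistent with random only when all four values lie securely near zero.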